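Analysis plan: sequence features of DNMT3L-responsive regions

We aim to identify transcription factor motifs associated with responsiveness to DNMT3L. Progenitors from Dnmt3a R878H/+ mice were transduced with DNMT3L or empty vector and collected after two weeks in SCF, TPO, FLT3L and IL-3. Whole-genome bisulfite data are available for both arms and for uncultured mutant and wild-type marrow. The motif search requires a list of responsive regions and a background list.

Methylation in these samples accumulates from two sources. One is the transgene. The other is the cells' residual DNMT3A, which partly refills hypomethylated regions during expansion despite the dominant-negative allele, probably because cytokine culture keeps its expression high. A list of gains over uncultured mutant marrow would mix the two, and its motifs could simply mark regions that recover in culture.

We will therefore build the lists as follows.

1. We will fix the hypomethylated regions using uncultured mutant and wild-type marrow, with means M and W.
2. For each region, we will measure the empty-vector level C and report the recovery due to culture, (C − M)/(W − M).
3. We will call a region responsive only if the DNMT3L arm exceeds C at a 5% false discovery rate, and express its response as (treated − C)/(W − C).
4. We will set aside regions where C already approaches W, since they leave little room for a response.

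The remaining nonresponsive regions, matched for CpG density, will form the background. Evidence for recovery in culture rests on few replicates, so all adjustments will use our own controls.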